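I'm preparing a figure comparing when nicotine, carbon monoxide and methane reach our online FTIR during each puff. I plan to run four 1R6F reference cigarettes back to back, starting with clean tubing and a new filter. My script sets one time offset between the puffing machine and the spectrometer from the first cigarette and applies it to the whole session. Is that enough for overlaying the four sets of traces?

You are burning reference cigarettes, and that settles the alignment question. A single alignment becomes troublesome with consecutive IQOS sticks, where nicotine peaks with the volatile gases early in the run and then slips further behind as more sticks are used. Pooling those traces would blur a changing delay. Reference cigarettes do not develop that growing lag, so your script suits this experiment.

Take a clear puff from the first cigarette and measure the time between the machine's trigger and the carbon monoxide rise. Subtract that interval from the timestamps of all three gases throughout the session. Using the same value for every gas preserves the differences in arrival that you want to display. Then, for each puff, subtract the carbon monoxide peak time from the nicotine and methane peak times, and summarise by puff number.

Build-up does cut the amount of sample reaching the analyser with cigarettes too, so maintain the filter and tubing as you normally would. A smaller late peak is no reason to realign it. Keep all four cigarettes and overlay them with your one offset.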